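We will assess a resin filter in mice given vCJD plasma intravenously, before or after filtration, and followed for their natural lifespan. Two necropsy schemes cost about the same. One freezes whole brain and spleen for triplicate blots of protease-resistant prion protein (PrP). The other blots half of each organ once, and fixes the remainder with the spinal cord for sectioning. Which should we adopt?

Reviewer's comment: Filtration might lengthen incubation, but lifelong observation already allows for that. What separates the schemes is that the first looks repeatedly for a single version of its target, and so will repeatedly overlook any other. A mass spectrometer watching one peptide mass similarly reports oxidised, uncut peptide as lost, however often the sample is injected.

Blots detect classical vCJD. Intravenous plasma is particularly apt to produce two further forms: spinal deposits visible only by immunohistochemistry, and transmissible neurological disease with no detectable abnormal PrP. Under the first scheme, both would count as successes for the resin.

Adopt the second. Immunostain brain, spleen and all three cord levels whatever the blot shows, and include healthy old survivors, which can also harbour spinal deposits. Record weakness before necropsy, and read lesions blind against age-matched recipients of uninfected plasma. Classify mice with specific deposits as infected, and those with only unexplained signs or lesions as suspected. Report how efficacy changes as each group joins the blot-positive count.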